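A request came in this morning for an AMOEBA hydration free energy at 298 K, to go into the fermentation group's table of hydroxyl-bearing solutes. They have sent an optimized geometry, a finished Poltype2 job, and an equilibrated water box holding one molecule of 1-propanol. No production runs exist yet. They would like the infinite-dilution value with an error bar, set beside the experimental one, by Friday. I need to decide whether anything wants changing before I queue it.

The natural first move is to follow the standard recipe, with the hydroxyl oxygen quadrupole scaled to 0.7 of its gas-phase value. Is there any reason to depart from it?

There would be for dilute glucose. The factor was tuned on small alcohols, and in a sugar it weakens hydrogen bonding at one hydroxyl after another. Glucose ends up roughly 4–6 kcal/mol less negative than its customary, rather uncertain, reference, so there I would keep the full quadrupoles.

But this solute is 1-propanol. It is a small alcohol with one hydroxyl, exactly the kind of molecule the correction was made for. The scaling stays.

I'll switch off the electrostatics in vacuum and in water, then the van der Waals interactions in water. The hydration free energy is the vacuum switching-off term minus the two water terms. Three independent replicates will supply the error bar, since bootstrapping one run tends to understate it. Then I'll compare the mean with experiment and send it over. The jobs can go in today with the usual parameters.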